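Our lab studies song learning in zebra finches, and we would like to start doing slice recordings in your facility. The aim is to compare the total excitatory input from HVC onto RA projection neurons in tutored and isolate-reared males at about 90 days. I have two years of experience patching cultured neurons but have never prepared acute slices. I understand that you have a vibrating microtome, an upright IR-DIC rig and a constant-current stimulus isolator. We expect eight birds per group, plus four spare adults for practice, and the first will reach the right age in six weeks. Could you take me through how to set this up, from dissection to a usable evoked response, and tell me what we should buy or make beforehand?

This is feasible, and I'd use the practice birds to settle the slice angle and your measure of total input. Slicing severs some HVC axons, so the maximal EPSC measures only the surviving, recruitable input.

Confirm animal approval and transport now. Buy concentric bipolar electrodes, blades, glue, fine dissection tools, a slice harp, picrotoxin, NBQX and APV. Make a ramp of about 26° for the microtome stage, a mesh recovery chamber and cesium methanesulfonate internal with 5 mM QX-314. Standard ACSF contains, in mM, 119 NaCl, 2.5 KCl, 1.3 magnesium sulfate, 2.5 calcium chloride, 1 monosodium phosphate, 26 bicarbonate and 11 glucose, bubbled with carbogen. For cutting, replace NaCl with about 210 mM sucrose and use 0.5 calcium and 7 magnesium. Learn slicing on surplus rodent tissue first, saving the finches for weeks three to five.

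Decapitate under deep isoflurane anesthesia and get the brain into ice-cold cutting solution within about a minute. Glue each hemisphere medial face down on the ramp, dorsal edge downhill, and cut 300 to 350 µm slices. Although HVC and RA lie at similar distances from the midline, the axons between them can leave that plane, so a straight parasagittal cut tends to sever more. Recover in ACSF for 30 minutes at 34 °C, then at least 30 at room temperature. If survival is poor, try NMDG recovery.

The best tilt is uncertain, so cut one hemisphere flat and one tilted in the practice birds, and keep the plane giving larger maximal EPSCs. If tilting doesn't help, check its direction and try nearby angles.

RA is a distinct oval in the caudal arcopallium. Choose the slice with the most RA and incoming HVC fibers, and stimulate them about 1 mm dorsal to it, avoiding LMAN axons, which enter laterally and are better studied in coronal slices. Approach cells 40 to 80 µm deep with positive pressure and 3 to 5 MΩ pipettes. Projection neurons are large and usually fire regularly before break-in.

Hold at −70 mV in 100 µM picrotoxin and deliver 100 µs pulses every 15 seconds, increasing from 10 µA until the response plateaus. Look for a short, fixed latency, and raise calcium and magnesium to 4 mM if polysynaptic bursts appear. Currents can reach nanoamps, so keep series resistance below about 15 MΩ and compensate.

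Collect minimal-stimulation responses too, to separate fiber strength from fiber number. Standardize slice angle and electrode placement, interleave groups blind, and aim for three to five cells per bird, treating the bird as your experimental unit.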